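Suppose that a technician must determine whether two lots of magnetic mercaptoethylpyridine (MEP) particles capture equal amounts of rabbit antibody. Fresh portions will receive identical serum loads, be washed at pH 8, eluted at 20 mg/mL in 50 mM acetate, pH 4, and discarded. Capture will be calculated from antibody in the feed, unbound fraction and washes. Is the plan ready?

The final step exposes a dense adsorbent to a single volume of weak buffer, an arrangement that can leave much of the load attached. For MEP at this concentration, release can be below 20%, against about 75%, at lower purity, in 0.5 M acetate. Further acidification may not help. The evidence varies among laboratories, so anyone relying on eluate yield should check their own.

To distort this comparison, however, poor release would have to enter the calculation or affect a later cycle. Every number used comes from liquid collected before elution, and no particles are reused. The technician should run the plan as written, comparing the lots by feed minus unbound minus wash antibody.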